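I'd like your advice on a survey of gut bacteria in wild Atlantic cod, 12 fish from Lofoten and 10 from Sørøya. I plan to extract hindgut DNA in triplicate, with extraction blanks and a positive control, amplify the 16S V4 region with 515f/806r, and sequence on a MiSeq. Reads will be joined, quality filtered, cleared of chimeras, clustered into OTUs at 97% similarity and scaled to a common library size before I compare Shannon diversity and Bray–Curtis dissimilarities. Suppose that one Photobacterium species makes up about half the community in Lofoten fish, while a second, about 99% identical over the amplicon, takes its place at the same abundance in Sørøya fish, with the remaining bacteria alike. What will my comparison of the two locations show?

The outcome turns on whether clustering keeps the two species apart. The V4 amplicon is about 253 bases long, so 99% identity means two or three differences, whereas a 97% OTU admits about seven. Both species will almost certainly fall into one OTU, making up half the community at each location. Since the remaining bacteria are alike, this erases the only real difference, and replication or library scaling cannot restore it.

To retain it, denoise the same reads into exact sequence variants with DADA2 or a similar tool. Two abundant variants a few bases apart are easily resolved, and Bray–Curtis dissimilarity between locations would then be roughly 0.5 or more. Shannon diversity would still match, correctly, because swapping one species for another at equal abundance changes neither richness nor evenness.

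As planned, your comparison will show similar Shannon diversity, no Bray–Curtis separation by location and one apparently shared dominant Photobacterium, missing the species replacement entirely.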